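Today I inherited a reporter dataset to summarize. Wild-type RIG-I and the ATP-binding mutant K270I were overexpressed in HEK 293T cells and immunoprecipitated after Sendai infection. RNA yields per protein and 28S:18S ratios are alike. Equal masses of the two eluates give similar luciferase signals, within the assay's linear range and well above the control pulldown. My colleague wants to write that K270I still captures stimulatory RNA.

Does the ATPase defect complicate this? It would with a hydrolysis mutant such as E373Q, which binds ATP but apparently stays trapped on host RNA at the expense of viral ligands. There I would expect an almost inactive eluate.

Ours is K270I, whose defect is in ATP binding, and its RNA profile gives no hint of trapping. Its inability to signal is irrelevant because the reporter cells supply their own RIG-I. I will subtract background, report the activity ratio with its uncertainty, and keep my colleague's conclusion.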